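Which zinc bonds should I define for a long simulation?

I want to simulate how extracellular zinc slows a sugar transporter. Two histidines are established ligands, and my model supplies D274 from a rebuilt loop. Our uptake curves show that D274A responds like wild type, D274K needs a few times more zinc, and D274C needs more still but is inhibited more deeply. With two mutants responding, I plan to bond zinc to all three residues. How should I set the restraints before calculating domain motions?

Leave D274 unbonded for now. Removing its carboxylate did nothing to inhibition, which puts the contact in doubt. Your other mutants cannot restore the case, because lysine can act at a distance and cysteine can give zinc a contact that wild type lacks. If the loop is misplaced, your bond would tether it wrongly and distort the motions you want to calculate.

Settle the site in this order.

1. Locate D274 and other candidates in models of each conformation. Note their domains and whether water reaches them.

2. Complete the series with D274E to test tolerance for length. Histidine is optional, as its bulk may prevent surface expression. Interpret only adequately active mutants that reach the surface.

3. Titrate zinc from submicromolar to millimolar levels. Include wild type and a mutant missing an essential histidine, which defines low-affinity background inhibition.

4. Compare a single-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to no zinc, K1 and K2 are the high- and low-affinity IC50 values, and f is the share inhibited through the high-affinity site. Report K1 and f, since potency can fall while inhibition deepens. Neither is a binding constant. If one component suffices, use the background control to distinguish a lost site from complete inhibition through it.

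5. Most importantly, reconsider the loop, mutate the other candidates and look for a zinc-bound structure.

6. Simulate without imposed zinc bonds first. Enforced geometry cannot validate itself, and even a stable unrestrained contact does not establish coordination.

D274 could still be a ligand, because some sites keep binding after losing one. The evidence behind this caution is narrow and labs disagree, so check it by comparing each candidate's mutant behaviour with its distance to zinc in any experimental structures. Choose your restraints after that.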